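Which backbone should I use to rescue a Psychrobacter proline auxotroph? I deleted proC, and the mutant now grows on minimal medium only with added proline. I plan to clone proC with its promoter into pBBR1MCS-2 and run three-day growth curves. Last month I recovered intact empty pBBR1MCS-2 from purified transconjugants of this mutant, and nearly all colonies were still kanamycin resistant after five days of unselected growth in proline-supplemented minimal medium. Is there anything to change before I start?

Clone proC into pBBR1MCS-2 as planned. You have recovered that vector intact from the actual recipient, and it persists without selection for longer than your assay.

Backbone choice becomes a concern in an untested Psychrobacter strain, where pBBR1 may be delivered yet fail to replicate. There you would start with a shuttle carrying a native Psychrobacter replicon. Outcomes are inconsistent across labs, so check the empty vector again if you ever change strains. For this mutant you already have the answer, and switching would only give you another vector to validate.

Sequence the insert, transfer the construct with the mating protocol you used last month, and confirm it in restreaked colonies. Then compare the parent, the mutant with empty vector, and the mutant with proC in minimal medium, both with and without proline. Wash the inocula so that carried-over proline does not mimic rescue, and use several independent transconjugants. If the proC plasmid restores growth without proline and the empty vector does not, you have complemented the deletion.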